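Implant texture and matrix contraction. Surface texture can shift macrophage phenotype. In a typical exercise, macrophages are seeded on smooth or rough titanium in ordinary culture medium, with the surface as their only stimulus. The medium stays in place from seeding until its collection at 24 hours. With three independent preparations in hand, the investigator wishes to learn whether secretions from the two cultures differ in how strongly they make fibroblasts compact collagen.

Apply the collected media to the gels after centrifuging out cells and debris. Equalise serum across treatments, preferably at a low level such as 2.5%, and include medium incubated over each surface without cells. Photograph the gels on each of the next three days, express the area lost as a percentage of the starting area, and treat each preparation as one replicate.

A more elaborate design becomes necessary when phenotype is induced with soluble agents such as LPS and IFN-γ. These act on fibroblasts too, and changing the medium to remove them also removes the first wave of M1 cytokines. In that setting, one measures the early secretions, assembles them from purified proteins, and tests whether returning the agents restores the original activity.

Here, the stimulus is a solid surface that stays behind when the liquid is drawn off, and nothing was discarded before collection. The samples thus span the early secretory period and contain no added polarising agents. Ordinary medium transfer answers the question, and it retains vesicles and lipids that a defined mixture would lack.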